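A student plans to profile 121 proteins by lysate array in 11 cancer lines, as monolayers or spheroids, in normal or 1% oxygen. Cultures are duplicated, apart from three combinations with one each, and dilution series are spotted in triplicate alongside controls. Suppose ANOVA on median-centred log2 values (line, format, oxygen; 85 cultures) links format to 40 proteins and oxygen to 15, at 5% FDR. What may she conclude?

There are 44 combinations, of which 41 are duplicated. Could the three single cultures distort the estimates? Each format or oxygen comparison draws on about 42 cultures per side, and the model adjusts for line and estimates noise with roughly 72 residual degrees of freedom. Missing three duplicates therefore costs a little precision without introducing bias, and those cultures should stay.

She may conclude that, averaged across these lines, spheroid growth changes the relative levels of about 40 proteins and low oxygen about 15, with roughly two and one false discoveries expected, respectively. Under these conditions, format detectably affects more of the panel than oxygen does.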